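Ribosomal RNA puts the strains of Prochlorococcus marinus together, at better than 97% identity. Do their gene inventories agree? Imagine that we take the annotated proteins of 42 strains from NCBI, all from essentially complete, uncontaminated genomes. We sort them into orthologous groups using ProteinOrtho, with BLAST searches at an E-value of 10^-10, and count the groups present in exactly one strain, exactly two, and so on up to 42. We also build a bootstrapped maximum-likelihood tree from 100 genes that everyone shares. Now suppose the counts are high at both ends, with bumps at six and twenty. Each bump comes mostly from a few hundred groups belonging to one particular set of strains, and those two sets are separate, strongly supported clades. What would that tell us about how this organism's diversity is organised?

I'll follow a gene from the chromosome to the histogram and see where it could end up in the wrong bin. First it has to be assembled and annotated. With complete, clean genomes, little is lost in assembly, but a short gene can be overlooked or a spurious one called. That mostly moves core genes from 42 to 41 or adds singletons. To create these bumps, annotation errors would have to affect hundreds of genes in step with the phylogeny, which I find unlikely.

Next its protein has to find its orthologues. Prochlorococcus lineages differ considerably in sequence and GC content, so a fast-evolving family could miss the BLAST cutoff or be divided during clustering, turning one shared gene into several clade-specific groups. I expect some of that. However, most ordinary-length orthologues at these distances pass 10^-10 comfortably, and a family cut cleanly in two leaves a remainder. Wholesale splitting should therefore tend to give matching bumps at 36 and 22, which aren't described. A looser search and a look at neighbouring genes would settle any individual case.

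Finally the group is counted by strain. Six nearly identical isolates could turn one lineage's private genes into a bump at six, so the positions and heights partly reflect what was sequenced. The genes would still distinguish that lineage, though. The tree also uses sequence changes in universally shared genes, which contribute nothing to either bump, so its agreement is separate evidence.

I would conclude that the diversity is organised into lineages with distinct gene inventories. There is a common core, a large pool of rare genes, and between them blocks of a few hundred genes marking at least two clades, through ancestral gain or through loss elsewhere. The similar rRNA conceals this structure. It fits differentiated ecotypes and supports subdividing the group, although the counts alone establish neither adaptive function nor species rank.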